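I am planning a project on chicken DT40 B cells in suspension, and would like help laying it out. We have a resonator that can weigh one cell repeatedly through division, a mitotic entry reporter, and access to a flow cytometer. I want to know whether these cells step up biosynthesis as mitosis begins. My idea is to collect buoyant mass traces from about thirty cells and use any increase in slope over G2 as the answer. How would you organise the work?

A steeper slope would not settle it. In ATCC L1210 mouse lymphoblasts, swelling contributes to an early mitotic rise in mass accumulation, and the inhibitor EIPA removes that rise without lowering translation. Some other suspension cells show a rise and some do not, and swelling's role in them has not been established. I would work in this order.

1. Weigh untreated DT40 cells about every minute. Time mitotic entry with your reporter, provided its signal is independent of swelling.

2. For each cell, compare the peak early mitotic rate with the peak late G2 rate. Do not average across mitosis, because a metaphase slowdown can cancel an earlier rise. If you find no rise, there is no excess to explain, and you can go straight to measuring translation.

3. If you find one, weigh cells with and without 10 µM EIPA, added 1–4 hours before mitosis and kept present throughout. This comparison, paired with step 5, is what your claim will rest on.

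4. Use volume or density to confirm that the drug suppresses swelling in DT40, and check that G2 growth is preserved. Otherwise you cannot interpret the treated traces.

5. Measure translation in both conditions with 10-minute O-propargyl-puromycin pulses. Identify prophase cells and normalise their signal to G2 cells from the same sample. Use freely cycling cultures, since enrichment by mitotic arrest suppresses both translation and mass gain in L1210.

Present mass gain and translation as two results, and do not offer the treated slope as a corrected biosynthesis rate, which it could understate. If the rise persists with swelling blocked and translation unaffected, report biosynthesis as the more plausible explanation. If the rise and translation both drop, report the cause as unresolved. If the rise goes and translation holds, call it EIPA-sensitive and probably swelling-related, and answer your question from the labelling data.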